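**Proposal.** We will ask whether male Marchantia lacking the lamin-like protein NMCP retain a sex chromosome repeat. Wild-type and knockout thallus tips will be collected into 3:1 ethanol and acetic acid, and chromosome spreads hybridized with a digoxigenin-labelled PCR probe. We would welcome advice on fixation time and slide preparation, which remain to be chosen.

**Review.** Judging presence by binding can mislead when something covers the recognition site. Antibodies, for instance, detect the glycolipid lipoarabinomannan less well with its esters attached, probably because they get in the way. In sorted nuclei of your knockout, routine formaldehyde fixation can make this repeat seem absent, probably through crosslinks that impede hybridization.

For that to happen, the tissue must meet formaldehyde, and yours never will. Ethanol and acetic acid fix without forming those crosslinks, so ordinary spreads suit your question.

Use your standard schedule, such as overnight in fresh fixative, for both genotypes. Digest the cell walls, spread the chromosomes, and denature and hybridize the slides together. No fixation series is needed, and a specific signal on the knockout spreads will establish that the repeat is retained.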